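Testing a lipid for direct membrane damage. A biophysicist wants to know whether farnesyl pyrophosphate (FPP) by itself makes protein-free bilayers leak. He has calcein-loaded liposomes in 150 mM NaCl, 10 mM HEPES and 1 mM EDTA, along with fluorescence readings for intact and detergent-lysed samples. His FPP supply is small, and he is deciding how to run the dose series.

The usual approach is to add FPP straight to the assay buffer, which can waste lipid through precipitation when that buffer contains calcium. This is why economical cell death assays give FPP in calcium-free saline for 10 minutes before adding 2 mM CaCl₂.

This liposome buffer contains EDTA and no added calcium, and the question requires none, so direct addition is appropriate. Add each dose, follow fluorescence alongside a vehicle control, and calculate fractional leakage as (sample − intact)/(lysed − intact).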